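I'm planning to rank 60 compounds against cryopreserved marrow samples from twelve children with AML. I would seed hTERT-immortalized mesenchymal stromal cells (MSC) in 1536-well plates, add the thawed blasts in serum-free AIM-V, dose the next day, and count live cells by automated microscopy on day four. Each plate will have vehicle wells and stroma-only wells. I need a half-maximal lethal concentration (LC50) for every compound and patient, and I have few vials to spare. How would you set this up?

Plan around the possibility that the blasts will lift the stroma. Some thawed leukemia samples added in fresh serum-free medium detach a healthy MSC layer, by an unknown mechanism. In strong cases, holes open within a day and end as dense mixed clumps. Your stroma-only wells will stay intact, so they cannot warn you. Most screens are unaffected, but with scarce vials I would prepare the remedy, MSC-conditioned medium, before thawing anything.

1. Grow separate dishes of MSC to 70% confluence, rinse them with PBS, and incubate them in AIM-V for three days. Collect and centrifuge the medium.
2. Split a thawed aliquot, suspending half directly in that medium and half in fresh AIM-V.
3. Add 5,000 cells in 2 µL to the 4 µL already on the MSC in each well. The conditioned wells now contain one third conditioned medium. Put replicates of both versions on one plate, with stroma-only wells given matching additions.
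4. Look at the wells containing blasts at 24 hours, before dosing, and again at 96 hours. This matters more than any other check.
5. If only the fresh-medium cocultures detach, the fix works for that sample, and you should screen it in conditioned medium. Expect markedly less detachment, with an occasional strong case remaining.
6. Where both layers hold, compare survival and LC50. Expect similar day-four survival and potencies that agree about as well as independent repeats.
7. Keep inspecting in every later run, since aliquots from one patient can behave differently.

Detached cocultures give lower MSC counts and more scattered replicates, probably because the software struggles to separate clumped cells. Rank your compounds from the cocultures that stay intact in either medium. If a layer detaches strongly, set its LC50 values aside and repeat that sample with one third conditioned medium alongside fresh.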